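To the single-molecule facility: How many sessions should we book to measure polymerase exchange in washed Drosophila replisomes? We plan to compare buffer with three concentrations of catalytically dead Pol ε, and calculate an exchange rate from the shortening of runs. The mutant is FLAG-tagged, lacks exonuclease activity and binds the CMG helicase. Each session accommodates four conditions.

Most people would worry about the mutant chewing back new DNA, but yours has no exonuclease. My concern is that your calculation gives a disabled protein only one possible effect. Anything that still binds can alter its partners, as when assembly-defective subunits of a bacterial protease capture healthy ones in inactive complexes.

Your mutant's partner is CMG. In SV40 replisomes, dead polymerase can lengthen runs, possibly by steadying the helicase without displacing the resident. I can only suspect this in flies, but it would bias your exchange rate downward however many replicates you collected.

Please book two sessions per replicate, covering buffer, three mutant doses and three matching doses of active enzyme, with buffer repeated in the second session. Fit exchange only if uninterrupted runs are shorter with dead than active enzyme, and let the spontaneous stopping rate vary with concentration. Also schedule a bulk time course with saturating mutant. If products grow normally until about the unchallenged single-molecule total length, report probable replacement after dissociation.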